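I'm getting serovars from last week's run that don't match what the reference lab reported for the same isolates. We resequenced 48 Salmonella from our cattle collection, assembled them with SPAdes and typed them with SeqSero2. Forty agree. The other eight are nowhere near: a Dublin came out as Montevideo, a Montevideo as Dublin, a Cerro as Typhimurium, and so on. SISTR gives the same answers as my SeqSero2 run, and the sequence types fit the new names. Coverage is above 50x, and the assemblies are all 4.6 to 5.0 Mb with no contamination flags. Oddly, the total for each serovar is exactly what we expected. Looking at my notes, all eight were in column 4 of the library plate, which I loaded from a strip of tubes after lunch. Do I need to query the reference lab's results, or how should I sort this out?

You almost certainly loaded the column 4 strip backwards, so there's no need to query the reference lab. Clean assemblies, unchanged serovar totals and a reciprocal Dublin and Montevideo swap all point to the right isolates in the wrong wells.

To check, list the expected serovars from A4 to H4 beside your results. A reversed strip swaps A with H, B with G, C with F and D with E. If that doesn't fit, look for a shifted order and compare the sample sheet with the indexes actually used, since an indexing or pasting error can look the same.

If all eight mirror perfectly, you can provisionally reassign the reads. Confirm this against any reference lab sequences, or by O grouping fresh cultures from the original stocks: Dublin is D1, Montevideo C1, Typhimurium B and Cerro K. That won't distinguish isolates sharing a serogroup, so if any remain ambiguous, or the data are for tracing transmission, re-extract and resequence those eight. Use the stocks, because the DNA strip itself could have been filled backwards. Only contact the reference lab if the stocks also disagree with their report.

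Keep the original files and a record of the correction, and fix any resistance tables, trees or submissions that inherited the wrong names. Next time, mark the A end of each strip and include a blank in a known position so a reversal shows up.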